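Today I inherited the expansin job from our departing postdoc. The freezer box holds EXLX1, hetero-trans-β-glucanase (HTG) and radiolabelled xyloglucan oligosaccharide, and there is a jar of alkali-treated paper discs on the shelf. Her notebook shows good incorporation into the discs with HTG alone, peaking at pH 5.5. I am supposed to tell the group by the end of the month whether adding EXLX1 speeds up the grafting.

My instinct is to reuse her best buffer, but that risks a false no. EXLX1's contribution can fade to nothing just where HTG works fastest. I should expect most help near pH 4.5 and some at 6–6.8, although the evidence is thin and our preparations may differ.

I will therefore set up triplicates with and without expansin at pH 4.5, 5.5, 6.0 and 6.8, keeping incorporation linear. After subtracting inactivated-enzyme blanks, I will compare rates within each pH by both ratio and difference, since slow controls make ratios look impressive.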